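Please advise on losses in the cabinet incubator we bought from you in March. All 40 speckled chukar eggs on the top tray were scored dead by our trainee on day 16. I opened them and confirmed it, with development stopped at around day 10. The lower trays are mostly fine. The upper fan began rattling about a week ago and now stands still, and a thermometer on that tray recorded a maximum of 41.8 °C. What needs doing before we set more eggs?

The upper fan needs replacing before you set more eggs. Its failure very probably overheated the top tray: 41.8 °C can kill embryos, and deaths around day 10 fit with when the rattling began.

- Move surviving eggs to another incubator if possible. Otherwise keep them on the lower trays, check temperatures there several times a day, and repair as soon as you can.
- Unplug the cabinet and look for an obstruction, loose blade or detached connector. Even if the fan restarts, don't trust one that rattles or turns stiffly.
- Send us the serial number, purchase date and temperature reading so we can arrange the part and check warranty cover.
- Once it is repaired and empty, clean, disinfect and dry the cabinet.
- Run it for 48 hours with checked min/max thermometers on the top, middle and bottom trays. All should hold about 37.5 °C, within roughly 0.3 °C.
- Test the high temperature alarm or cutout, if fitted. An independent alarm on the top tray, set to about 38.5 °C, is worth adding.

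If the top still runs hot with both fans working, check for blocked vents, then contact us about the sensor and controller before loading it. Meanwhile, new eggs will keep for a week or two at about 13 to 15 °C.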